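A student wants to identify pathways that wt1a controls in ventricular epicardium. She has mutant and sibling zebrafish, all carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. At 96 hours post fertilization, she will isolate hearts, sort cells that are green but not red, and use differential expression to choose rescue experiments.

Which relevant cells would she miss?

She would lose ventricular epicardial cells with faint mCherry, probably enriching for outflow tract epicardium.

How could that misdirect her rescue experiments?

Mutants already have less ventricular coverage, so their samples could be especially dominated by outflow tract. Regional differences could then resemble gene regulation.

What should she do instead?

Because the gate's composition is only inferred, she should first locate double-positive cells in single confocal slices of both genotypes. She should retain them if they are epicardial, record their fraction per sample, and match ventricular coverage where possible.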